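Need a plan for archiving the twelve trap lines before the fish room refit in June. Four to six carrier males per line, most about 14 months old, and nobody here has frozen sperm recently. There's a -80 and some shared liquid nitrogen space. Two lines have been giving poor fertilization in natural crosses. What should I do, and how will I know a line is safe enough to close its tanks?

Freeze sperm in liquid nitrogen, using the -80 only for brief holding.

1. Practice the ZIRC protocol on spare males now, through thawing and IVF.
2. Outcross every line as insurance, arranging housing during the refit.
3. Separate and feed males well for two to four weeks, then strip them. Aim for 10 to 20 vials per line, split between two dewars.
4. Start with the two weak lines and check motility. If it's poor, pool dissected testes once offspring are secured, or freeze from sons at four to six months.

Close tanks only when a test vial from each batch gives enough healthy day 5 carriers to rebuild the line, ideally 20 or more, with at least eight vials left. If thaws keep failing, send fish to a resource center.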